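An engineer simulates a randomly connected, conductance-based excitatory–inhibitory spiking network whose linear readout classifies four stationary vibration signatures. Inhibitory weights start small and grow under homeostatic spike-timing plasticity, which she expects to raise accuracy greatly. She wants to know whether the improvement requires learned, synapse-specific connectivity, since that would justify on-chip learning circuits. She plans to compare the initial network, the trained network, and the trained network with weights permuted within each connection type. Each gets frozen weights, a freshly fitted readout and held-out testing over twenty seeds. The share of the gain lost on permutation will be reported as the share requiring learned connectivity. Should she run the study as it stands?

The evaluation itself looks sound. Refitting the readout avoids penalising a network just because its code has moved, frozen weights prevent adaptation during testing, and twenty seeds with held-out data should resolve a large gain. Stationary inputs also make fine temporal structure a lesser concern. And permutation preserves the overall growth of inhibition, so it seems to separate inhibitory strength from learned arrangement.

That separation, though, assumes the receiving neurons are interchangeable. In a random network they differ in how many excitatory inputs they get and how strongly the stimuli drive them. Homeostatic inhibitory plasticity compensates for exactly this, giving heavily driven cells more inhibition until each approaches its target rate. Much of what it learns may therefore amount to one number per neuron.

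What happens when she permutes across a whole connection type? Heavily driven cells lose their extra inhibition, while weakly driven cells receive too much. Some may fire excessively and others fall silent, and with conductance-based synapses their gains and effective time constants shift too. Accuracy could fall sharply even if it never mattered which inhibitory synapse on a given cell carried which weight. A fresh readout cannot recover information from silenced cells, and more seeds would only measure the same confound more precisely.

So I would not run it as it stands. I am confident the proposed share mixes per-neuron balance with synapse-specific structure, though I can't say how large each part will be. She should add a permutation among each neuron's own incoming inhibitory synapses, preserving its total, and use that loss to estimate the synapse-specific contribution. Because shuffling can itself add harmful mismatch, she should also test a network with uniform inhibitory weights onto each cell, scaled by one gain per neuron tuned to the target rate. If that recovers the accuracy, simple calibration or per-neuron homeostasis would probably suffice, and learning circuits at every synapse would be hard to justify.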